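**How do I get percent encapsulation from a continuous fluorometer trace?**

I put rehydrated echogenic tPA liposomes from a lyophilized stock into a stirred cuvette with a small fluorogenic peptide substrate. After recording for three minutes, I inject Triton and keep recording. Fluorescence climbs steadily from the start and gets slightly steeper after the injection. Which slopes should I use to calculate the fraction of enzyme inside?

**Best answer:** A trace like yours arises when substrate reaches enclosed tPA before any detergent goes in. Freeze-dried echogenic liposomes can allow this, so both slopes may reflect nearly all the enzyme, and their difference understates encapsulation whichever detector you use.

You need separate aliquots and PAI-1, which cannot reach the shielded pool. Preincubate concentrated liposomes with buffer (A), a fourfold molar excess of active PAI-1 (B), 0.5% Triton (C), or Triton and then PAI-1 (D), allowing five minutes per addition. Dilute equally and record initial slopes against matching blanks.

Calculate 100 × B/A for the enclosed percentage and quote 100 × D/C as background. A trace that keeps climbing in B is the signal, however much it looks like bad inhibitor. Confirm that additional PAI-1 cannot flatten it, whereas D and inhibited free tPA are nearly flat.

Support comes from chromogenic assays and is inconsistent across labs, so check your substrate. Use free tPA to correct C for Triton's effects on activity and fluorescence. If corrected C remains clearly greater than A, use it in 100 × [1 − (A − B)/C].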